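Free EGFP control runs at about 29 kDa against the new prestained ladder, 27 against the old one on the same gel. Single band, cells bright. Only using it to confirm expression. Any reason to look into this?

No, that's fine. EGFP is about 27 kDa, and prestained ladders commonly differ by a couple of kDa because the attached dyes alter migration. A single band and bright cells confirm expression, so just note which ladder you used and carry on.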